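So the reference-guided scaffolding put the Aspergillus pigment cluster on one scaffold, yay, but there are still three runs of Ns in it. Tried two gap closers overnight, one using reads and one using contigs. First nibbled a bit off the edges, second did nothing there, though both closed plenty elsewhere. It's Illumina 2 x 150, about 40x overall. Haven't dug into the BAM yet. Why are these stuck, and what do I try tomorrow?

My bet is repeats or AT-rich transposon remnants, both common around Aspergillus clusters and hard for short reads to cross. The joins could also be wrong for your strain, since they came from the reference.

Tomorrow, open the BAM in IGV and check 2 kb either side of each gap:

1. High depth, low mapping quality and mates on other scaffolds suggest a repeat. Find both flanks in the assembly graph with Bandage and look for an unambiguous path. If a repeat contig overlaps both flanks except at its tips, those may belong to another copy, so trim them, keep your flanks' sequence and check the joins by remapping.
2. Depth fading away as GC content becomes extreme suggests library dropout. You need PCR or a PCR-free library, because there is little to assemble.
3. Abrupt soft clipping, with mates consistently at one other unique location, suggests a misjoin or an unplaced contig. Break the join or insert that contig.
4. Normal depth with pairs bridging the gap means it is small. Check whether the flanks already overlap, then reassemble local reads and their mates with SPAdes.

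Order primers in unique sequence 300 to 500 bases outside each gap anyway, then run long-range PCR and sequence the products. Allow generous extension times, since the N counts may be placeholders, and try extending at 60 to 65 °C for AT-rich templates. If that fails, go for about 30x Nanopore rather than a third gap closer.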